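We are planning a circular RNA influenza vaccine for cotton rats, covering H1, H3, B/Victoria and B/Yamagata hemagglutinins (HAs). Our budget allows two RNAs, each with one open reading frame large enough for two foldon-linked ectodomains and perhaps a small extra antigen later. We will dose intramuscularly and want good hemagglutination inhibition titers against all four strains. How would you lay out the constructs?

Two chains give you two leading positions and two trailing ones, and those are not necessarily equivalent. A trailing domain starts from a linker instead of a freshly processed end. Some proteins tolerate that, while others probably need the free end to fold properly, so the leading places should go to the least tolerant.

Which those are has to be learned by experiment. With conventional mRNA in mice, influenza A HAs remain immunogenic downstream, but B/Victoria HA can perform poorly behind another antigen, including another B HA. Flanking foldons and generous spacing do not reliably protect it. The evidence is from one strain and the folding explanation is untested, so treat this as a risk to check in your system. The tidy arrangement, with both A antigens on one RNA and both Bs on the other, could leave you with little response to the second B.

Give each B HA its own chain, directly after the signal peptide, and put an A HA behind it. Victoria–H3 and Yamagata–H1 would be reasonable. Use whole ectodomains, joined by a foldon flanked by glycine-rich linkers, with a long linker after the foldon.

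Check that both products are secreted at full length. Then immunize alongside separately encoded HAs and compare titers against all four strains, which should reveal any cost of fusion. When the extra antigen arrives, append it at a C-terminus through another foldon junction, so that both B HAs stay in front.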